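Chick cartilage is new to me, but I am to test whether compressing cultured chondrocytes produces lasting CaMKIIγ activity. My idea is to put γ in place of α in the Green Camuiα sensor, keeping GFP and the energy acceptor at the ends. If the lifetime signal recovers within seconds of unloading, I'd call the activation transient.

Ordinarily I'd trust the borrowed design, but validation on α doesn't guarantee assembly elsewhere. In cleared HEK293 lysate, its β version yields a large undersized fraction while α runs at full size. I can't assume either outcome for γ in cartilage, and subunits lacking neighbours to phosphorylate them could mimic transient activation.

I'll run chondrocyte extracts on a size-exclusion column, comparing my sensor with GFP-only γ and marking full complexes with GFP-tagged α. I'll also blot supernatants and pellets for fragments. Compression starts once sensor and reference are intact and full size.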